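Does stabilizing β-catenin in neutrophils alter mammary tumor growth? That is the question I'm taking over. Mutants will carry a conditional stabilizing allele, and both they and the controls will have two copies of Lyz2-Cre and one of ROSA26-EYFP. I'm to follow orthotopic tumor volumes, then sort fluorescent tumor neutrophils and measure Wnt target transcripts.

The sort worries me. With this mutant genotype, in one mammary model anyway, just a fifth or so of tumor neutrophils show YFP, proportionally fewer than in lung. Tumor macrophages and monocytes run near half, while alveolar macrophages are nearly all positive. I could be throwing away most of my material.

Findings aren't uniform across labs, so I'll examine about three endpoint tumors per genotype, scoring YFP within live CD11b+Ly6G+ cells. Alveolar macrophages from lung prepared the same way will be my positive control. A Cre-negative tumor host will supply thresholds for each cell type in each tissue.

A dark neutrophil won't tell me whether the β-catenin allele has recombined. Comparing YFP-positive mutant and control cells at our allele doses works for alveolar macrophages, but it hasn't been shown to work for sparsely labeled tumor cells.

Good labeling would let me proceed with yields based on the pilot. With poor labeling, I'll try collecting by CD11b and Ly6G, and quantify the recombined β-catenin allele by qPCR before I interpret those cells as mutant.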